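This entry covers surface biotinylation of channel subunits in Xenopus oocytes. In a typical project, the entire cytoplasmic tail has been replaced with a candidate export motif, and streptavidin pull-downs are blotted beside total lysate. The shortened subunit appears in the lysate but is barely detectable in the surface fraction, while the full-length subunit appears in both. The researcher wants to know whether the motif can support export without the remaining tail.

1. Check whether the cut removed a lysine or arginine bordering the last helix. Its loss can cause endoplasmic reticulum retention despite a functional motif.
2. If so, prepare truncations carrying nothing extra, the residue, the motif, and both. Restoring the whole tail would confound their contributions.
3. Compare surface-to-total band ratios. An increase only with both suggests that the junction was hiding motif activity.
4. Substitute a neutral residue, because spacing could also explain rescue.
5. Blame larger domains only afterward. This check is inexpensive, although its support comes from just one receptor.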